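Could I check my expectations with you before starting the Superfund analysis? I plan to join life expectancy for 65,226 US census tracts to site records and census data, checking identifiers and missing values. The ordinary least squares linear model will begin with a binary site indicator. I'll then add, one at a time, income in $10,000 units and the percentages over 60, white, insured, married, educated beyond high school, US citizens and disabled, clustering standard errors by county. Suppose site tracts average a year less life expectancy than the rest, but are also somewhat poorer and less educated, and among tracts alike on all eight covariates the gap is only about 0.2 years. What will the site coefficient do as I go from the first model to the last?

I first ask what the site coefficient responds to. On its own, it is the difference between two means, so it picks up everything that distinguishes site tracts, including lower income and education. Once those enter the model, it reflects only the difference they cannot account for. If sites had no effect at all, I would still expect a negative starting value that shrank with adjustment.

Could curvature spoil that? Life expectancy probably flattens at high incomes, and a straight line would miss some of it. To shift the site coefficient, though, the missed part must also differ systematically between site and other tracts. With groups that are only somewhat different and overlap widely, I would expect a small shift, far short of the 0.8 years at issue. A spline for income would check this easily.

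I also consider that income, education and insurance carry overlapping information. That makes the size of each step depend on the order of entry, but it leaves the final model unchanged, provided all models use the same tracts.

So I expect the coefficient to start near −1.0 and shrink to about −0.2 years. The largest move will probably come when income enters, with a further one for education, and some steps may go slightly backwards. I would read this as roughly 80% of the raw gap being statistically accounted for by the covariates. The remaining 0.2 years is an adjusted association, which could include both site effects and unmeasured differences such as smoking.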